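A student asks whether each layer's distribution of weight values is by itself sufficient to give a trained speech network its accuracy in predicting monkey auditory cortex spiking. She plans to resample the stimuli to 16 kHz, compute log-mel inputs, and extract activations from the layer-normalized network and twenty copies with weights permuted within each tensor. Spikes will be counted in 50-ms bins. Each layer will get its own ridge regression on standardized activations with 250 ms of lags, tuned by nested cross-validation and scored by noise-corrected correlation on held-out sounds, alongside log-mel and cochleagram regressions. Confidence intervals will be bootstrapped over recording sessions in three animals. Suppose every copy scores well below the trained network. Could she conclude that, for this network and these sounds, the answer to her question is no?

Her claim concerns sufficiency, which makes the logic fairly simple. Permuting within a tensor preserves its weight values exactly while destroying their arrangement. If those distributions were enough, typical shuffled copies should predict spiking about as well as the original. What matters is whether the copies could lose for some unrelated reason.

Follow a sound through a shuffled copy. It meets mismatched weights, gains and biases at every layer, so its activations might grow or shrink until a regression handles them badly. However, layer normalization recomputes its statistics from the current input, leaving no stale training averages to distort the signal. Standardizing the activations and tuning each ridge penalty separately deal with the remaining differences in scale. Deep layers might still lose information about the sound, but that would be a real consequence of keeping only the weight distributions, and so belongs in the result.

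Resampling removes frequencies above 8 kHz, which monkeys can hear, and 50-ms bins discard fine timing. Both may limit absolute accuracy, but the trained network faces the same limits, as it does with the 250 ms of lags. The noise correction also uses the same neural responses for every model. Bootstrapping sessions from three animals limits claims about monkeys generally, yet is unlikely to manufacture a large deficit in all twenty copies on the same recordings.

There would be a risk in concluding that speech training specifically is necessary, or that weight distributions contribute nothing. Shuffling also destroys simple structure, such as smooth filters, that might arise in other ways. She is making neither claim, however, so she needs no further controls to separate those possibilities. The log-mel and cochleagram regressions already put the size of the deficit in context.

Yes, I am confident she could conclude that, for this network and these sounds, each layer's weight distribution is not by itself sufficient for the trained accuracy. The risk of an artifactual gap looks small, and she should go ahead as planned.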